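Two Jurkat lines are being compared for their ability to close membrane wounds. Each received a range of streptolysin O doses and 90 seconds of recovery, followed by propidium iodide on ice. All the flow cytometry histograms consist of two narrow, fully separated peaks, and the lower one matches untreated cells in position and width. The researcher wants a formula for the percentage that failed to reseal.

A cell's signal equals baseline plus admitted dye. Partial resealing would add a little, shifting the lower peak or filling the valley, and would require gating at the untreated peak's upper edge. Here the lower peak is unchanged and the valley is empty, so ordinary valley gating works.

If P₀ percent are bright beforehand and a fraction f of the remainder fail, the bright percentage is P = P₀ + f(100 − P₀). Percentage failure is therefore 100 × (P − P₀)/(100 − P₀).

Laboratories report differing behavior, so recheck the overlay in each replicate.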